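Dear student,

When a measurement collects more than the thing it is named for, it reads high, and the smallest values suffer most. Think of calipers closing on a tumor in a mouse's cheek. They enclose muscle as well, so a nearly absent tumor has a respectable volume, and the contrast between small and large shrinks. Blinding doesn't help, but imaging can distinguish the excess tissue. Now consider your project.

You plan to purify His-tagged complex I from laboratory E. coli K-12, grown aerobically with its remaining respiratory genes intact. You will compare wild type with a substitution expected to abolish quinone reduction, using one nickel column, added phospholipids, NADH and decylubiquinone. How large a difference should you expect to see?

It may be smaller than the true one. NADH consumption is your caliper reading, and E. coli's alternative NADH dehydrogenase could be the muscle. Any that remains would give the mutant a rate, and you might conclude that the residue is dispensable.

In Yarrowia yeast, the corresponding enzyme, NDH2, can persist variably through nickel-affinity and size-exclusion chromatography, making dead mutants appear active and piericidin-resistant. Carryover in your preparation is only my suspicion, so test it. Assay each batch with NADH and with 200 µM deamino-NADH, which the alternative enzyme scarcely uses, both with and without enough piericidin A to inhibit wild type fully. Resistant activity confined to NADH would indicate contamination. Base your comparison on deamino-NADH, and don't divide by enzyme content unless the mutant clearly exceeds inhibited wild type.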